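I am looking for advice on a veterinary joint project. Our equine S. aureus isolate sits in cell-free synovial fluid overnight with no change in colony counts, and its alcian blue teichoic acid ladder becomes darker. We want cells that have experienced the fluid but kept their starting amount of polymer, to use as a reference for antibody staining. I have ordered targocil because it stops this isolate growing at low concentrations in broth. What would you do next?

I would choose the drug by what it does to the polymer in synovial fluid. Stopping growth in broth does not show that it stops accumulation in resting cells. In human serum, blocking export with targocil can be incomplete at very high doses, while inhibiting the first enzyme, TarO, holds the polymer at baseline. Whether joint fluid behaves similarly is unknown, and your reference could otherwise carry the very increase it should lack.

Divide one pool of fluid among solvent, targocil, tarocin A1 and tunicamycin cultures. Begin with 128 µg/ml targocil, 64 µg/ml tarocin A1 and 128 µg/ml tunicamycin, and save exponential broth cells as the baseline. Check survival by plating the next morning.

From equal cell numbers, quantify the ladder on native gels and assay D-alanine enzymatically. Work out (drug − baseline)/(fluid alone − baseline) for both. Accept a treatment only when both values are close to zero, retitrating if necessary.

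Stain cells from both TarO treatments if they pass, and measure peptidoglycan as well, because tunicamycin can alter it. Accepted cells will still carry their original teichoic acid.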